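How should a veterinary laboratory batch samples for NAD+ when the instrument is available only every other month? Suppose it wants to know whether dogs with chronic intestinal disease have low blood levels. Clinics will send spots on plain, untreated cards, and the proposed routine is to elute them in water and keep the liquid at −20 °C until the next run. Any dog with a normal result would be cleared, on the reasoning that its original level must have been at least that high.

Test the storage routine on dog blood before using it to clear any animal. Elute spots from a few dogs and measure one portion immediately. Freeze a second as it is and a third with two volumes of acetonitrile, then measure both after the longest planned wait. Accept a condition only if it gives 85–115% of the immediate result. Include fresh blood to gauge recovery from the card.

The upper limit matters because stored readings are not necessarily minimum values. With human blood on untreated cards, two months or so in frozen water lifts measured NAD+ to around 1.5 to almost 3 times its initial level, presumably because enzymes remain active after drying. Acetonitrile added before freezing prevents this, whereas adding it later does not reverse it. Canine eluates may behave similarly, in which case a depleted dog might pass as normal.

If the water portions rise, adopt acetonitrile provided it passes, and replace affected results using validated spare spots or new blood instead of scaling them down. Until a condition passes, leave patients' elution until the instrument is available and analyse immediately.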